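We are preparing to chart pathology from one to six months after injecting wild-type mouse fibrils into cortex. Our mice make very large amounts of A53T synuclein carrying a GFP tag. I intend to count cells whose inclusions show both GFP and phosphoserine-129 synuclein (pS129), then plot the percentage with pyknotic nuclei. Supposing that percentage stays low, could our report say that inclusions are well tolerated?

That would overreach. Inclusion-bearing neurons typically last about a week and vanish from sections, while astrocytes hold most late inclusions. Some GFP inclusions can also lack pS129, often in pyknotic cells. Select by GFP first, then plot pyknosis by cell type with and without requiring pS129. If negatives raise it, bind amyloid dye and aren't engulfed, try GFP morphology as your definition. You could then safely write, "Requiring pS129 lowered our estimate," though "dying cells lose the phosphate" would exceed your evidence. Report both curves and leave out "well tolerated."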